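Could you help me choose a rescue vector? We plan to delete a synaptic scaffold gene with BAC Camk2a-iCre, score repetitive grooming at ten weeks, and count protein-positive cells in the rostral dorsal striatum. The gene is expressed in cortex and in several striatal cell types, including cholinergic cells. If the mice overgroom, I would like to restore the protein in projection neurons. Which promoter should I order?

First establish which cells need rescuing. Your driver also recombines in about four out of five striatal cholinergic interneurons, so expect them to lose the scaffold. A vector restricted to projection neurons would leave that loss uncorrected.

Stain matched knockout and Cre-negative littermate sections for both the scaffold and choline acetyltransferase (ChAT), and count each per square millimeter. Scaffold loss from ChAT cells whose density is unchanged indicates deletion in surviving interneurons. If you see that, budget for a separate rescue aimed at striatal cholinergic cells. If they retain the scaffold, start with projection neurons.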